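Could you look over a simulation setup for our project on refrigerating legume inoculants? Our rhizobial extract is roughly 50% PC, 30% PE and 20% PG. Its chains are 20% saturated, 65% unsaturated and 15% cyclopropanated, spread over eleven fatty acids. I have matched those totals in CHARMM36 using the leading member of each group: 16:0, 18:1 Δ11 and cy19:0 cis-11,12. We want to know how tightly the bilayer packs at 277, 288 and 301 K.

Keep those totals, including the lipids without a saturated tail that they require. I would change the representative chains, though. Going from eleven fatty acids to three removes irregularity that helps the membrane stay fluid. With both kinks at position 11, your model could order in the refrigerator even if the extract does not. Kinks closer to the chain's middle obstruct packing more and can make up the difference.

1. Use oleoyl (18:1 Δ9) for unsaturated chains and cy17:0 cis-9,10 for cyclopropanated ones, despite their differing from your dominant chains.
2. Mix 40% POPC, 10% DOPC, 30% DOPE, 5% DOPG and 15% PG with two cy17:0 chains. This retains your headgroups and the 20:65:15 chain ratio.
3. Run a reference containing all eleven fatty acids at the same temperatures, giving both models microsecond replicates at 277 K.
4. Overlay area, thickness and trans dihedral fraction against temperature, looking for offsets, unequal slopes or a bend on cooling.

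The reference matters because the substitution has a mixed record across labs and may overcorrect your extract. If the curves disagree, use the full composition.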